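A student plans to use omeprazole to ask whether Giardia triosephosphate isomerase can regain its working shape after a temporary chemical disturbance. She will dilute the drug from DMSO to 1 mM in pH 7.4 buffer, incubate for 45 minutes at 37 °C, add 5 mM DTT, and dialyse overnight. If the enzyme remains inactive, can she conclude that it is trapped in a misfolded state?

The inference requires the disturbance to have been removed. Yet a removal method suits a particular bond, and a reagent deprived of its usual activation may form another. DTT cleaves the disulfide made by acid-activated omeprazole, but this protocol contains no acid. The student could attribute to misfolding the effect of a modification that is still there.

Under her conditions, the drug forms cysteine adducts that resist reduction, probably through a carbon-sulfur bond at benzimidazole carbon 2. DTT halts inactivation while leaving both activity and free thiols depressed.

She should centrifuge, desalt, remeasure protein, and count thiols with Ellman's reagent in SDS against a drug-free control. Restored thiols with low activity would suggest lasting structural damage. The expected outcome, a persistent thiol deficit, would indicate that the disturbance was never temporary.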